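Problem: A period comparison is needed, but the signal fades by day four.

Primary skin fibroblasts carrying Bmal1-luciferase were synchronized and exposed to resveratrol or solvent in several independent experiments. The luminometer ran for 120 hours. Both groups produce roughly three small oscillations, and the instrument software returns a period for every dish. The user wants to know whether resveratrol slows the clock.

Risk: The software's number reflects one definition of period. In faint rhythms, another definition can reverse a significant result, probably because successive cycles differ in shape. When there are only three peaks, a final peak displaced by three hours adds or removes 90 minutes.

Action: Confirm that the solvent controls are rhythmic. Using identically detrended, smoothed traces and one time window, fit y = A·exp(−kt)·cos(2πt/τ + φ). Also calculate mean peak-to-peak, trough-to-trough, rising-crossing and falling-crossing intervals, taking crossings at the trace mean. Run a separate group comparison for each of the five, permuting labels 10,000 times within experiments and requiring p < 0.01 for an overall 0.05 level. Tabulate every difference without averaging across methods.

Interpretation: Report slowing, with its range, if all five point toward longer periods, even when some miss significance. Treat support from just one as provisional. If significant lengthening and shortening both appear, record the effect as unresolved.

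Follow-up: How often reversals occur is poorly known. Repeat with a different clock reporter to see whether your conclusion holds.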